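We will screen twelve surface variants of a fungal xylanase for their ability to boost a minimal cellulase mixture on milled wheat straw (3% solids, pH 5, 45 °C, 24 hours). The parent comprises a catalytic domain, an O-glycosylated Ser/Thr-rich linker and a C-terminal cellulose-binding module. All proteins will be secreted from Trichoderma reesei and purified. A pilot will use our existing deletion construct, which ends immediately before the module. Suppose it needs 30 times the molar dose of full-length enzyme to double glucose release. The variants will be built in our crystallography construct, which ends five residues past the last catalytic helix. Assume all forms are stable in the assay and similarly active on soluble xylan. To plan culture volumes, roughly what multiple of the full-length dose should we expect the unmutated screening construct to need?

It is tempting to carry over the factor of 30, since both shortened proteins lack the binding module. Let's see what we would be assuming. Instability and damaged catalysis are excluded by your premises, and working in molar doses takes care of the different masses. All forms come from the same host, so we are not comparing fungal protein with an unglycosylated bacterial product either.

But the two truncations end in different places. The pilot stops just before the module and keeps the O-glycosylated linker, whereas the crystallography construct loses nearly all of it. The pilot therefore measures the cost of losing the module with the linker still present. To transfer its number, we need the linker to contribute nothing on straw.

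We can make that assumption visible by splitting the 30 into two factors. One is the dose of bare domain relative to full-length enzyme, which is what we want. The other is the dose of the pilot construct relative to bare domain. Their product is 30, so a helpful linker puts our answer above 30 and a harmful one puts it below. Soluble xylan cannot supply the second factor, because it presents none of straw's surfaces.

That is as far as logic takes us. Experimental data, so far sparse, indicate that a leftover glycosylated linker can hurt performance on straw, raising the required dose around fourfold. The cause is unsettled and findings differ between laboratories, so we should not treat that size as a constant. If our linker behaves similarly, the bare domain would need about 30 divided by 4.

Let's pencil in roughly 8 times the full-length molar dose. Since both truncations already exist, we can check cheaply by titrating them beside the parent over at least a hundredfold range, sampling low doses closely. Comparing doses at equal glucose release gives us both factors before we commit to twelve culture volumes.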